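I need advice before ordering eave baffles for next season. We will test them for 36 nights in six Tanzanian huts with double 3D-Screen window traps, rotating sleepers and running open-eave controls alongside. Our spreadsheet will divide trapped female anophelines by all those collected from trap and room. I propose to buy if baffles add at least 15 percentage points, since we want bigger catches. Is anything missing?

Your spreadsheet has the room count in its denominator, and that count can fall when baffles go in. At one Tanzanian site, this type of trap is known to show shares about 20 points higher with no detectable gain in catch. That would pass your purchasing rule. The pattern does not always recur and differs between labs, so let your own counts decide.

Add columns for trap, room and total per hut-night. Split them by species, with culicines separate, because catches can move in opposite directions. For each count, calculate a baffled-to-open ratio and confidence interval from a model that accounts for hut, sleeper and date.

A room ratio well below one with a trap ratio near one points to the room as the source of the higher share. Whether baffles just limit entry or redirect more entrants into the trap remains unsettled, and you can make the purchase decision without knowing.

Replace the 15-point rule, and place the order only if the trap ratio's entire interval is above one for your target species.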